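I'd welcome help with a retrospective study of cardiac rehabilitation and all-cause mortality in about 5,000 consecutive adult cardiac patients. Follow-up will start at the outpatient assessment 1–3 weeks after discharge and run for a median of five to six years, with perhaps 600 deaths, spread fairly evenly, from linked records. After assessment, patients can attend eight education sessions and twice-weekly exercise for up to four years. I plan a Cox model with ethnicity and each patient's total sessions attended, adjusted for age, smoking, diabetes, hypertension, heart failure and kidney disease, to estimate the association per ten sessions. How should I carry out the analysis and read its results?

Your session total measures partly participation and partly how long someone stayed alive to attend. Imagine rehabilitation does nothing and everyone attends twice weekly until death. Someone dying at one year logs about 100 sessions, while a four-year survivor logs about 400. Entering those totals at baseline would show strong protection with no treatment effect at all. This is immortal time bias.

You might suspect deaths in the first two months, but evenly spread deaths put only about 20 of your 600 there. They contribute, yet removing them would fix little. Roughly 400 or more deaths fall within the four-year attendance window, and any of those can cut a total short. The bias would be small only if nearly everyone finished attending early.

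Attendance also reflects health. People who are deteriorating stop exercising, and your baseline covariates will miss much of that. This could readily produce a modest apparent benefit even with correct timing.

As planned, the model will probably give a misleadingly protective hazard ratio. Use dated attendance records to make cumulative sessions a time-varying covariate, so each death is compared with survivors' attendance up to that same time. Keep ethnicity and your adjustments, add disease severity and baseline fitness if available, and check linearity and proportional hazards. Repeat with attendance lagged by several months, and with a one-year landmark analysis using only earlier sessions among those still alive. Expect the hazard ratio per ten sessions to move towards one, and read whatever remains as an association still open to healthy-attender confounding.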